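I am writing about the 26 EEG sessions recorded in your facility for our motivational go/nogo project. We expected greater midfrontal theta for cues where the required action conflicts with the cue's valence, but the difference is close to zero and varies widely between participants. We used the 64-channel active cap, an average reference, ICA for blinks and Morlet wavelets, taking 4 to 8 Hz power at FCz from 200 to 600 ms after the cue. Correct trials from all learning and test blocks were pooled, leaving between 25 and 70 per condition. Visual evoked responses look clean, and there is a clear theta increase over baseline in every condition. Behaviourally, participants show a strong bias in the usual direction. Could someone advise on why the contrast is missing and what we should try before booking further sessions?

The likeliest explanation is that your averaging dilutes a modest conflict effect. Clean evoked responses, clear theta and a strong behavioural bias suggest that the recording and task are sound, so I would reanalyse before booking more sessions, in this order.

- Pooling may hide the effect. Conflict depends on knowing the cue's valence and may change with practice. If your test blocks withhold feedback, the behavioural bias can be larger there, as pressing falls mainly for loss cues, though theta need not follow. Plot behaviour and theta separately for early learning, late learning and test, then use a single-trial mixed model, since the cells will be small.

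- Response activity may mask it. Midfrontal theta is often greater for go than nogo, and slower go-to-avoid responses can push it beyond 600 ms. Plot all four conditions out to 1 s, compare valences within each action, and examine go trials locked to the response, adjusting for reaction time.

- The variation may be real. Midfrontal theta is linked to overcoming Pavlovian bias, so strongly biased participants may recruit little. Restore the error trials and test whether higher theta predicts a weaker effect of valence on choice. This is more informative than a correlation across 26 people.

- The estimate may be noisy. Average Fz, FCz and Cz, try a surface Laplacian, and use a baseline shared across conditions, around 400 to 200 ms before the cue. Subtracting each condition's evoked response can also help, because conflict theta is mostly not phase-locked.

The quickest check is to make the block and condition plots, then correlate the contrast between odd and even trials. Good agreement points to real individual differences, whereas poor agreement suggests that the spread is mostly noise.

Treat anything you find as exploratory, and fix the analysis before collecting more. Your sample has 80% power only for a standardised paired effect of about 0.57, and detecting 0.4 would take about 52 people. If nothing emerges, report the confidence interval, and add trials with fresh cue sets to any further sessions.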